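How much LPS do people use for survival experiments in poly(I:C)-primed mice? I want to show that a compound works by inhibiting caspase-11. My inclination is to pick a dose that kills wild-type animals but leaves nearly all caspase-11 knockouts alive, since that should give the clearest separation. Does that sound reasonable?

**Best answer:** That clean separation can mislead you. Even after priming, mice need TLR4 to die from less than about 25 mg/kg LPS, so a TLR4 antagonist could pass your test too.

Pick a dose that also brings primed *Tlr4*−/− mice to humane endpoints. Try 25 mg/kg in PBS first. That figure comes from a single C57BL/6 colony, so check yours and increase it if those mice recover. Expect to lose about three quarters of your caspase-11 knockouts as well. Accept the narrower window and increase your group sizes to match.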